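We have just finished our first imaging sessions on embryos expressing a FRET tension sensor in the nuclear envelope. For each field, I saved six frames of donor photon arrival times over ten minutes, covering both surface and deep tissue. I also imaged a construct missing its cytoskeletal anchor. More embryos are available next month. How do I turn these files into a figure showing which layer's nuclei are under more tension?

The tempting analysis is to subtract the truncated construct, but you must first show that it is a valid baseline. Such controls usually have more FRET, and therefore shorter lifetimes, than their sensors. For nesprin-2G and NEMP1 in mouse embryos, the order can reverse, making subtraction imply negative tension. That exception is thinly documented and unexplained, so check your own pair.

Start by extracting reliable lifetimes.

1. Fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response, by Poisson maximum likelihood. Drop the second exponential if it is unsupported.
2. Segment the envelopes and pool each one's six frames, sacrificing faster dynamics.
3. Hold τauto and the response at the field's values, and fit A, B and τsignal per nucleus. Keep τsignal alone, because the fast component is probably autofluorescence.
4. Scan the window's end point and trim the tail by one automatic goodness-of-fit rule, since late background inflates lifetimes.

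Use next month's embryos to complete the checks that matter most.

5. Image a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), but leaves zero force unknown.
6. Confirm that the control localises like the sensor, then compare means. Equal spreads are no sign of failure.
7. Check that the control reads alike in both layers. A shift shared with the sensor suggests an artefact.
8. Compare Rho-kinase inhibition with vehicle, expecting a shorter sensor lifetime. Also apply stretch, and test both mean and variance.

For the figure, plot the sensor's surface and deep lifetimes, paired within each embryo. Use the control as a baseline only if it is correctly localised, stable, shorter than the sensor and approached on relaxation, even partway. If it reads longer, show it separately without inferring compression. Neither outcome gives piconewtons.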